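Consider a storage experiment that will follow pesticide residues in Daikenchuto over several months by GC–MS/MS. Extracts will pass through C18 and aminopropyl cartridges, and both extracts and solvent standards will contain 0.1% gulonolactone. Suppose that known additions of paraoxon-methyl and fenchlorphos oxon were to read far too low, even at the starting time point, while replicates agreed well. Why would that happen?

In this system, both oxons give about half the expected signal, even when added after cleanup. The cause is unsettled. Matrix and protectant may interact, or the oxons may decompose in the vial or hot inlet regardless of protectant.

Measure the bias by comparing spiked finished extract with equally spiked solvent, matching protectant and standing time. Below 70% of the solvent response, abandon solvent calibration and try matrix-matched standards or standard addition. These are candidate corrections, so adopt one only when independent pre-extraction spikes across the range recover 70–120%, with relative standard deviation at most 20%.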